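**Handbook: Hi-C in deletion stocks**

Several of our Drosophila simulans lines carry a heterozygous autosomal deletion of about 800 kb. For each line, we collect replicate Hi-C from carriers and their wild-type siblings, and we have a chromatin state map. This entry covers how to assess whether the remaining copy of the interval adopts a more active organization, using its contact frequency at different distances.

1. Equalize raw cis coverage over the interval and balance by chromosome, dropping the first two diagonals. This removes depth differences, but the surviving copy still lacks its normal pairing partner.
2. Fit log median contact against log distance in both genotypes, trying 50–375 kb with 25 kb bins. Fit similarly sized intact intervals to gauge ordinary variation.
3. Do not read flattening as activation yet. An unpaired fibre is predicted to make relatively more distant contacts with its states unchanged, probably because it bends more freely.
4. Simulate tethered wild-type homologs, then delete the interval from one chain while keeping the flanks tethered and states fixed. Rerun the dynamics, because merely filtering out inter-homolog contacts misses refolding. Model this exact geometry, since flattening is untested for short intervals with paired flanks.
5. Count contacts within 160 nm over a few hundred trajectories and refit, to estimate the shift from partner loss alone.
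6. Compare with the data by state. A shift shared by inactive chromatin fits lost pairing, so seek expression evidence before claiming activation.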